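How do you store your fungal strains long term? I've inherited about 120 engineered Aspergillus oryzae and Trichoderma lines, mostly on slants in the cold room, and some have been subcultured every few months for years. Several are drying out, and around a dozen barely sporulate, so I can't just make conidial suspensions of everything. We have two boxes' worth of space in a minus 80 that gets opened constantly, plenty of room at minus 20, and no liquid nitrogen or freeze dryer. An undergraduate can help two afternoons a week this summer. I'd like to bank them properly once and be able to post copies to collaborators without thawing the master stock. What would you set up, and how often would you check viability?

I'd keep glycerol masters at minus 80 and dried copies at minus 20 for posting.

1. Rescue drying slants first, using the oldest viable cultures. Plate on PDA and verify the engineered trait, since subculturing selects for degeneration.
2. Freeze one master per strain as dense conidia in 20% glycerol, at the back of the freezer.
3. For poor sporulators, slowly freeze five young agar plugs in 15% glycerol. Use spare slots for duplicates, and keep plugs in sterile water at room temperature too.
4. Grow sporulating strains over sterile filter paper pieces, dry thoroughly and freeze in individual packets with silica gel. Post these, or plugs for poor sporulators.

Fifteen strains weekly takes your student eight weeks. Revive everything before discarding slants, then test poor sporulators annually, plus a rotating fifth of the rest.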